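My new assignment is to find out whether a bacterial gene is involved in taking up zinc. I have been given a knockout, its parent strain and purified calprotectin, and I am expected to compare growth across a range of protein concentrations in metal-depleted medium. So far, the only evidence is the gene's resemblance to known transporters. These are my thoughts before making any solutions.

What would let the parent outgrow the knockout? Zinc has to be the thing holding growth back. Calprotectin also removes manganese, and if that runs out, both strains suffer whatever their zinc transporters can do. A real defect could vanish. So excess manganese belongs in the central experiment, with zinc left at residual traces. Saving manganese for a side control would spend my dose series on the wrong condition.

For medium, I take Chelex-treated RPMI and restore 0.1 mM CaCl₂, 1 mM MgSO₄ and 10 µM FeSO₄. I add MnCl₂ to 25 µM final and leave zinc out. The protein's manganese capacity in µM equals µg/mL divided by 24, so a 0–400 µg/mL series ties up no more than about 17 µM.

I combine four volumes of medium with one of protein in buffer (20 mM Tris, pH 7.5, 100 mM NaCl, 10 mM β-mercaptoethanol, 3 mM CaCl₂), giving roughly 0.7 mM calcium for strong metal binding. Overnight cultures spend an hour diluted 1:20 in unsupplemented Chelex-treated RPMI before going 1:50 into wells.

Alongside, I repeat the doses without either metal, with 25 µM zinc only, and with both. The convincing pattern is a deficit under manganese alone that zinc removes. Since abundant zinc saturates the manganese site too, rescue means little on its own.

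I look over the curves first, then express growth at around 10–12 hours relative to each strain's protein-free wells in matching medium. If a fit fails to converge, I quote no IC50. Only failure to grow in protein-free manganese medium would justify a minimal zinc supplement. Afterwards I confirm in rich medium with about 10–25 µM TPEN, including zinc add-back and complementation.

The evidence is narrow, labs disagree, and the minimum useful manganese level is unknown. I will test the benefit, tolerance, doses and timing in a small pilot.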